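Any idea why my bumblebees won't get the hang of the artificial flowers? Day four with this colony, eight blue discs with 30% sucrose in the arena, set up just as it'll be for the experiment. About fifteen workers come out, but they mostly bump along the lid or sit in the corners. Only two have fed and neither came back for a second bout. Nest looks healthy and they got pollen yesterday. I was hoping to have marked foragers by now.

They probably don't recognize the discs as food yet. Naive bumblebees usually need to get a foraging routine going at an easy feeder first.

- Put a wick feeder of 40 to 50% sucrose on a blue disc right at the entrance, with a few droplets leading to it, and leave it for a day or two.
- Look at the honeypots, because a well-fed colony would also explain the two that never returned. If they're full, remove any nest syrup, including the supplier's reservoir, for a day or two. Keep giving pollen, and feed again before stores run out.
- Watch where they hit the lid. Clustering under a lamp or toward a window suggests they're heading for light, so diffuse it, block daylight and use flicker-free lamps. Patterned paper on the floor and walls helps them control their flight.

Once there's steady traffic, mark bees while they drink and use those that make three or more round trips. Then replace the feeder with discs carrying large, exposed drops, moving them outward and reducing the volume in stages. Refill promptly, since small drops dry out fast.

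If nobody is commuting after three days, let individuals walk from a tube onto a drop, drink their fill and go home, which often gets nestmates going. After another week without foragers, I'd try a different colony.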